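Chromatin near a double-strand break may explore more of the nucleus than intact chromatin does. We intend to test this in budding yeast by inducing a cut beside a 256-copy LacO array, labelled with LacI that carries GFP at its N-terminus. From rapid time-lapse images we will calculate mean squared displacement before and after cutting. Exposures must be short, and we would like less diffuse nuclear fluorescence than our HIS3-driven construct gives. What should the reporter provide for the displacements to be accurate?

Begin with how a track is made. Each recorded position is the true position plus a fitting error. If errors are independent between frames, with standard deviation σ on each axis, then in two dimensions, neglecting motion blur,

measured MSD = true MSD + 4σ².

The error depends on the spot's photon count, S, and the background, B. When background noise dominates, σ scales as √B/S. When the spot's own photon noise dominates, it scales as 1/√S. Lowering B therefore helps only if enough of S survives.

Now consider the two ways of lowering B. Attaching the CLN2 PEST degron reduces it about tenfold. Expressing stable protein from a weak promoter reaches about the same level. Yet with this fusion in budding yeast, S is about 15 times smaller with the degron than with the weak promoter.

Since B is the same, the degron makes σ roughly 4 to 15 times larger, and the error term roughly 15 to a couple of hundred times larger, assuming the spot can be fitted at all. That offset can swamp small displacements and inflate the apparent radius of confinement. Subtracting it cannot restore frames in which the spot was lost.

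The procedure follows from this, and the first step brings most of the gain.

1. Express GFP-LacI without a degron from the weak REV1 promoter, which keeps S high at low B.
2. Examine a few independent transformants at the intended exposure, measuring both nuclear background and spot intensity above it.
3. Estimate σ by tracking fixed cells whose spots and background are similar in brightness to those of the live cells.
4. Film cut and uncut cells with identical settings, and correct for movement of the whole nucleus.
5. Calculate each MSD curve and subtract 4σ² before comparing them.

Both the cut and uncut strains should accordingly be built with the stable, REV1-driven reporter.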